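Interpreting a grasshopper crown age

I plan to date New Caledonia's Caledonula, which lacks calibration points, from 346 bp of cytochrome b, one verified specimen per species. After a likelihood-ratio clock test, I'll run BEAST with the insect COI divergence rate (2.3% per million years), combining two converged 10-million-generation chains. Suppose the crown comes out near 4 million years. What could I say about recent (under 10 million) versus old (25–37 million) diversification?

Let's start with what we would actually have measured. At 2.3% per million years, a crown of 4 million years means about 9% corrected divergence across the deepest split, or roughly 30 substitutions in 346 bp.

We are calibrating with a different gene from different insects, and that error doesn't cancel. Passing the clock test only suggests that our lineages share a rate, while converged chains say nothing about whether the rate is right. So how wrong must it be? To reach 10 million years, we need about 0.9% per million years, which is 2.5 times slower. To reach 25–37 million, we need 0.25–0.37%, which is six to nine times slower. Cytochrome b and COI are linked mitochondrial protein genes with broadly similar rates. A twofold error is plausible, but a sixfold one is very unlikely.

Could saturation hide an old crown? At the borrowed rate, 25 million years would produce nearly 0.6 substitutions per site, and we would expect raw differences well above 9%, with heavily saturated third positions. With among-site rate variation modelled, saturation and the short fragment add uncertainty but shouldn't bridge that gap.

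We could therefore say that the sampled living species diversified recently, probably within 10 million years, and that a 25–37 million year crown is strongly disfavoured. We should enter the rate as 0.0115 substitutions per site per lineage per million years, and show that halving it gives about 8 million years. The 4 million figure is approximate, and it dates the crown only, so the lineage could have reached New Caledonia much earlier.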